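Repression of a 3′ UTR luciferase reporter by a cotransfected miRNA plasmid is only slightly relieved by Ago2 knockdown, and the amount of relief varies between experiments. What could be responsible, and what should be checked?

The likeliest explanation is Argonaute redundancy. Ago2 is needed to cleave perfectly matched targets, but Ago1, Ago3 and Ago4 also repress typical partially paired 3′ UTR sites, so slight relief is expected. The variation probably reflects knockdown depth and plasmid dose.

The quickest test is to run wild-type, seed-mutant and perfectly complementary reporters side by side, with an Ago2 blot from the same transfection. Consider the causes in this order:

1. Other Argonautes are compensating. If knockdown relieves the perfect reporter but not the UTR reporter, codeplete Ago1 and Ago3, or TNRC6A and TNRC6B.

2. Knockdown is incomplete or late. Suspect this if Ago2 remains and the perfect reporter stays silenced. Give 10 to 20 nM siRNA 48 hours before the plasmids, aim for at least 80% protein loss, and read 24 hours later.

3. Excess miRNA is masking the effect. Titrate its plasmid over a tenfold range, keeping total DNA and cell density constant, and use a submaximal dose.

4. The repression is nonspecific. If the seed mutant also falls, suspect promoter competition or a shifting normalizer. Inspect raw firefly and Renilla values, and use an unrelated miRNA in the same backbone as the control.

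Compare wild-type to mutant ratios across three independent experiments. If results remain ambiguous, express the TNRC6B-derived T6B peptide, which blocks TNRC6 recruitment by all four Argonautes.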